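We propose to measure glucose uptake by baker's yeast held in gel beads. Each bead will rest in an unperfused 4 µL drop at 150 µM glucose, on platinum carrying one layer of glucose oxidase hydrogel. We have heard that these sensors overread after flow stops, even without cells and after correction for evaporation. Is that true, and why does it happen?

Yes, cell-free current increases by around half under these conditions, because the enzyme's hydrogen peroxide builds up and needs hours to clear.

We will gauge it using yeast-free drops and enzyme-free electrodes. Where it is considerable, we will attempt a two-exponential fit to background-subtracted current multiplied by the fraction of volume left. The faster decay will be assigned to glucose depletion, subject to revision, and the slower to peroxide clearance. Fitted depletion will be accepted only where an independent glucose assay of harvested yeast drops supports it.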